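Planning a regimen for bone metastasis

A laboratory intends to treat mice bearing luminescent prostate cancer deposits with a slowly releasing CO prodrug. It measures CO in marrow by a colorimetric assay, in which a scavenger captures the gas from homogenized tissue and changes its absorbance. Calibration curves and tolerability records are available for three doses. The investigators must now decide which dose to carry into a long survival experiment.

Each absorbance reading arises from two sources, the CO produced by normal heme turnover and the CO supplied by the drug. The scavenger captures both. Because the first pool is large and varies among animals, a therapeutic dose may leave the total apparently unchanged. Demanding an increase therefore favors unnecessarily high doses.

Selection should rest on a two- to four-week efficacy pilot. Assign about six mice to each dose and six to its CO-depleted counterpart, comparing any schedules concurrently at equal weekly totals. From weekly images, estimate log(signal) = a + b×day + c×treatment + d×day×treatment with mouse-clustered generalized estimating equations. Under a rule fixed in advance, retain the lowest tolerated dose for which d, the difference in growth rate, is usefully negative and its 95% interval excludes zero. Corroborate this with histology and a downstream marker.

Marrow CO is poorly characterized as a dosing guide and remains descriptive until shown to follow response. Before interpreting an absent rise, compare the group size with the required 16×(SD/difference)².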